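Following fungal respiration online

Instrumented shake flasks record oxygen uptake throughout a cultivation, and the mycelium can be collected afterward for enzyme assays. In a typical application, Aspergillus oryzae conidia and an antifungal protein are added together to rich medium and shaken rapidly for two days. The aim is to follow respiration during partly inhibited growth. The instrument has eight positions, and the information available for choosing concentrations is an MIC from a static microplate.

Devote the first run to finding the dose. Customary fractions such as MIC/10 may all give flat traces, because in strongly shaken flasks an antifungal protein can block growth from spores near MIC/60 and remove about 95% of the biomass near MIC/130, despite rich medium and heavy inoculation.

Under the final operating conditions, run one untreated flask and seven twofold dilutions from MIC/16 to MIC/1,024. Weigh the harvests, shift the range if necessary, and adopt a dose giving reproducible partial growth. How widely this sensitivity occurs is unknown, so check each protein and fungus.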